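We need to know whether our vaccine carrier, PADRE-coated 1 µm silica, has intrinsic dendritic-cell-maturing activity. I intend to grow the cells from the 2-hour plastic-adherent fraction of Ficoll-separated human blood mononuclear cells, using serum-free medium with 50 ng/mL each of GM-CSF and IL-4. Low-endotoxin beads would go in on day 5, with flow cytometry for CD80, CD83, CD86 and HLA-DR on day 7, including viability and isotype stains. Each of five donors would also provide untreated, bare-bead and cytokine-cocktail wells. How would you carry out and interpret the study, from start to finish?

Let's sketch a well containing 500,000 cells in 1 mL. Adherence leaves some lymphocytes behind, and PADRE binds many HLA-DR types, so responding T cells could mature our dendritic cells through CD40L. Suppose we carry over 50,000 CD4 cells. At a rough precursor frequency of one to a hundred per million in unimmunised donors, we get between zero and five responders. Forty-eight hours allows little expansion, so they are unlikely to shift hundreds of thousands of dendritic cells.

Now we check delivery. A 1 µm silica bead weighs about 1 pg and settles at roughly 2 mm per hour, so most arrive within hours. Ten beads per cell means about 5 µg/mL, whereas 100 µg/mL means 200 per cell and could cause enough injury to activate survivors. A modest dose range, bare beads and viability staining cover that risk.

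At the bench, we wash thoroughly after adherence, culture with GM-CSF and IL-4, and replenish both around day 3. On day 5, we confirm an immature, CD83-low phenotype and add roughly 3, 10 and 30 coated or bare beads per cell, alongside untreated and cocktail wells. On day 7, we collect floating and attached cells, block Fc receptors and stain. We gate live, single, CD11c-positive cells, allowing for the extra side scatter from ingested beads, and use isotypes from matching treatments. We then compare CD83-positive percentages and median CD80, CD86 and HLA-DR intensities within each donor.

The design should answer our question. A coordinated, dose-related rise with preserved viability indicates that the carrier induces phenotypic maturation. Equal responses to bare beads implicate silica, while a larger response to coated beads implicates the coating. If the cocktail works and the beads leave markers at baseline, we conclude that the carrier has no detectable maturing activity at those doses. If the cocktail fails, that donor's negative result is uninformative.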